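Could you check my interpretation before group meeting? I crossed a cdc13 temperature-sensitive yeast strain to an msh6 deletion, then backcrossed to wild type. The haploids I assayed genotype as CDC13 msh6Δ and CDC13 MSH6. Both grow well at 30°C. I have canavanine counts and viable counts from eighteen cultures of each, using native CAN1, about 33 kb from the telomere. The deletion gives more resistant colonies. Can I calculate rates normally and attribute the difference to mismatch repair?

Counts like yours arise when replication errors inactivate CAN1 during growth and the resistant cells go on dividing. Without Msh6, more base mismatches escape repair, so more resistant lineages appear.

A reporter at 33 kb can have another source of mutations when telomere capping is partly defective. Long resection in a few cells then leaves it single-stranded and hypermutable, even if growth looks fine. Both of your haploids inherited wild-type CDC13, however, so they lack that defect and the standard analysis applies.

For every culture, use the viable count to obtain the final cell number N. Divide resistant colonies by viable cells plated to get f, and solve μ = f/ln(Nμ) by iteration. Report each genotype's median rate with its 95% confidence interval, along with the ratio of the medians. Keep any jackpot cultures, since the median tolerates them.

If the deletion's rate is clearly higher, present it as the mutator effect of losing Msh6. There is no reason to relocate CAN1 or apply a correction for telomere distance.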